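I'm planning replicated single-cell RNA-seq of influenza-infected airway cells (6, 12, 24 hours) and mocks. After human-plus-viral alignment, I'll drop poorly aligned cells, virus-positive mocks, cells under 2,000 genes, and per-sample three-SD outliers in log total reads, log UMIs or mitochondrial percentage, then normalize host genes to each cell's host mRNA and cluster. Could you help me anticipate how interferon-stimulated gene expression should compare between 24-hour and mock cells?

Standard single-cell filters assume that library size reflects cell quality and that cells contain broadly comparable amounts of host mRNA. Influenza strains this assumption by adding viral transcripts while degrading host ones, so normal total counts can conceal a depleted host pool. Here, however, the virus contributes only about ten genes, so the 2,000-gene floor ensures a substantial host transcriptome. The per-sample three-SD limits trim only extremes, and host-only normalization removes dilution by viral RNA.

The remaining concern is that the floor excludes cells with severe shutoff, while normalization hides global mRNA loss in those retained. This limits claims about absolute abundance and the most heavily infected cells. To erase the comparison, though, it would have to remove most responders or offset induction that is commonly severalfold to tens of times. Bystanders and lightly infected cells usually respond most strongly and should pass readily.

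Interferon-stimulated genes such as ISG15, IFIT1 and MX1 should therefore be clearly higher at 24 hours than in mocks. Expression should vary across clusters, generally being strongest in bystander or low-viral-load cells and weaker in heavily infected ones. The values represent shares of host mRNA among retained cells.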